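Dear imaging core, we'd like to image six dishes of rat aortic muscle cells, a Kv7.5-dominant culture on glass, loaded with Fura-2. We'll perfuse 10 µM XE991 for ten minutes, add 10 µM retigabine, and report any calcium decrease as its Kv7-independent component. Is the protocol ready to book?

Your analysis uses a nominally inactive condition as zero, so anything still working there will be misassigned. Fly anatomists meet that pattern with a nerve-terminal reporter that lights up where it should be off, possibly through leaky expression, and suggests false output sites. For you, channels escaping XE991 would inflate the "independent" component.

Your dose can leave over half of Kv7.5 current. Although retigabine does little for blocked Kv7.4, it can bring Kv7.5-containing channels above baseline, which probably explains how it can settle calcium with XE991 present.

Since this isn't seen consistently across labs, please book the patch rig first. Measure current in vehicle, XE991, and the combination, establish near-complete block, and use those conditions for imaging.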